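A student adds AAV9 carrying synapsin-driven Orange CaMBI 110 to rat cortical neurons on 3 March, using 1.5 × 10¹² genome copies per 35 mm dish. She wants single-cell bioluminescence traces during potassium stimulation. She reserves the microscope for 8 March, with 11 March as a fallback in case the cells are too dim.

1. Which date should she reserve?

She should take 7 March, day 4. By day 5, overexpressed sensor can form widespread fluorescent puncta, leaving cells barely luminescent and unresponsive.

2. Would her fallback rescue dim cells?

Probably not, because aggregation has longer to develop. Only faint, diffuse cells merit another day. Her fallback should be a culture transduced later.

3. How can she confirm the date?

The timing is only loosely established, so she should count puncta daily from 6 March, record once diffuse sister cells respond, and exclude punctate cells before viewing traces.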